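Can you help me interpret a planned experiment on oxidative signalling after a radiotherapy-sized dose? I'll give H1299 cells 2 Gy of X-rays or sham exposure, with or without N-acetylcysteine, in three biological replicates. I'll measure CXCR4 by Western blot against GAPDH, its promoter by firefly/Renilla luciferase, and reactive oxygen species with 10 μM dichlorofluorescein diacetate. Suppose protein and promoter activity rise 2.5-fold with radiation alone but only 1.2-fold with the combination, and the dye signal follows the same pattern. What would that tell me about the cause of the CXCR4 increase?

Your protein and promoter results would agree that radiation induces CXCR4, with N-acetylcysteine removing about 85 to 90% of the increase. If attributing that to oxidants later proved wrong despite clean controls, the unseen step would be how the drug acted. The dye shows that oxidation fell, but cannot show that this fall is what lowered CXCR4.

One alternative is that N-acetylcysteine dampens mTOR, reducing HIF-1α and hence CXCR4 transcription. To overturn your reading, though, that action would have to be independent of redox changes and account for most of the suppression, with the matching dye response being incidental. Since mTOR and HIF-1α both respond to redox state, their involvement could simply be part of the oxidative pathway. Strong general suppression would also probably lower CXCR4 in your drug-treated sham cells. Nothing you describe favours this alternative over oxidants, which X-rays are certain to produce.

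The other blind spot is that dichlorofluorescein responds to dye loading, iron and peroxidase activity as well as oxidant levels. That prevents you from naming a particular species, but a dye artefact would not explain the matching blot and reporter results.

I would read this as good evidence that 2 Gy raises CXCR4 largely through reactive oxygen species, at least partly by increasing transcription, assuming the drug alone leaves the baseline about unchanged. It doesn't identify the intervening pathway, and the remaining 1.2-fold rise needn't imply a second mechanism, since the dye signal isn't fully suppressed either.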